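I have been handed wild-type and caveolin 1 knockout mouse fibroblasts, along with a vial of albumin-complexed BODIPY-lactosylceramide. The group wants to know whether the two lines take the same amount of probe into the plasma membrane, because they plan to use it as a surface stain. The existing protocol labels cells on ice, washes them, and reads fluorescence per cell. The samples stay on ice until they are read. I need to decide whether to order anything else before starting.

If I were asking where the lipid gets sorted, I would need 3 hours of warm loading and a 1-hour chase, since missorting without caveolae emerges under prolonged excess. But these cells stay on ice, where endocytosis is essentially stopped, and the question concerns surface incorporation. The existing protocol measures exactly that. I will label both lines identically, wash cold, subtract unstained background, and compare fluorescence per cell. I expect similar values, although labs' findings on caveolae and lipid handling are mixed, so I will check that across independent preparations.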